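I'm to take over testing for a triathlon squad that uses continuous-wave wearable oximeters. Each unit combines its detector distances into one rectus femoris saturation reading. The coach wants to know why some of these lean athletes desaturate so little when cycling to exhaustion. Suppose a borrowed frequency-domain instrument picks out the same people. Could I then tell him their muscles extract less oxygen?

A second instrument wouldn't settle it. In this muscle and exercise, both types show smaller falls in people with thicker fat, lean athletes included, so they could agree through a shared bias.

I need caliper measurements where each wearable sits. Using one ramp protocol, I'll chart the decrease from easy spinning to exhaustion against fat thickness, comparing teammates of the same sex and similar fitness where I can. Should the decreases taper as thickness rises, I'll start by trying thickness-matched comparisons. I'm booking the caliper session before I discuss anyone's extraction with the coach.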